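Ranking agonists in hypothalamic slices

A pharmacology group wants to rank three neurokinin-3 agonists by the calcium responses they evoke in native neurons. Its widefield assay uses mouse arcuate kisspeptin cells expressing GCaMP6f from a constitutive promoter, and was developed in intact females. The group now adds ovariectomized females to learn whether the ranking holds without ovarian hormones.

Reusing an established assay's settings is customary, but here it can flatten the largest responses against the camera's ceiling. Ovariectomy can raise these neurons' resting fluorescence severalfold without evident increases in indicator protein or spontaneous events, and a constitutive promoter does not prevent this. The magnitude is uncertain, so first challenge slices from both groups with the strongest planned treatment and inspect peak pixel values. Choose illumination that avoids saturation. If intact signals then disappear into noise, keep exposure and gain fixed, match baseline brightness by adjusting each group's illumination, and record the delivered powers.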